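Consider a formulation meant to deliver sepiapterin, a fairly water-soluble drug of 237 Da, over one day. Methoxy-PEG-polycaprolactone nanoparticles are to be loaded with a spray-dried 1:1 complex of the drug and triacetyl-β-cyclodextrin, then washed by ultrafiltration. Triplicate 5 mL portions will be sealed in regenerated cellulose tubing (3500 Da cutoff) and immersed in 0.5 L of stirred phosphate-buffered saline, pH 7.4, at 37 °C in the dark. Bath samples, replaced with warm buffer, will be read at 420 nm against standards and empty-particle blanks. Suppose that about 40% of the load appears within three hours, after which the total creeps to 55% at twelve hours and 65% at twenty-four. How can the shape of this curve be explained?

A fast phase followed by a slow one suggests two drug populations, but standards and empty-particle blanks would look normal even if the tubing created the delay. For that to explain the tail, free sepiapterin would need many hours to leave the bag. At 237 Da it is far below the cutoff, is water-soluble and should bind little to regenerated cellulose. Its equilibration half-time in a stirred bath should be roughly an hour, depending on bag geometry. Moreover, a membrane passing 40% in three hours would, acting alone, pass about 87% by twelve hours and 98% by twenty-four. The observed values are far lower, and the hundredfold bath volume excludes simple equilibration of free drug as the reason. The tubing may blur the burst, but it is unlikely to produce the tail.

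Fresh standards would also miss drug loss during incubation. Sepiapterin is sensitive to light and oxidation, and losing its yellow chromophore would lower the reading at 420 nm. Darkness removes one route, although some oxidation over a warm day remains possible. However, rapid complete release followed by degradation would give a peak and then a decline. A signal still rising between twelve and twenty-four hours indicates continuing supply. Degradation could thus understate late release without readily creating the two phases. Free drug carried through the same procedure would measure both this loss and the membrane lag.

The curve is best explained by a burst of drug held in or near the PEG corona and particle surface, followed by slower dissociation and diffusion from the hydrophobic triacetyl-β-cyclodextrin and polycaprolactone interior. The rate falls from about 13% of the load per hour to 1.7% and then 0.8% as accessible drug is depleted. Polycaprolactone erodes too slowly to contribute appreciably in one day. Much of the remaining 35% is probably still entrapped, which extraction of the bag contents would confirm.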